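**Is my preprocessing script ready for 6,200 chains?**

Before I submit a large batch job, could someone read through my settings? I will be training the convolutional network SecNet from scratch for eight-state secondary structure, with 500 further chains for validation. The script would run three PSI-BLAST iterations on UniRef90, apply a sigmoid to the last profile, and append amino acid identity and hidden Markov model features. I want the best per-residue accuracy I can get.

**Best answer**

Change the profile input. SecNet is close to two percentage points more accurate with iterations 1 and 2 stacked than with iteration 3 by itself. It also does about half a point better without the sigmoid.

Add `-save_each_pssm -save_pssm_after_last_round` and export with `-out_ascii_pssm`. Take the 20 raw log-odds columns from each of the first two files and concatenate them, keeping your other features. Skip the percentage columns, which lose SecNet two to three points.

Not every lab sees the same outcome, so first run three iterations on a subset and train both recipes with a few seeds. Compare them on your validation chains with a paired bootstrap over chains.

**Comment:** What makes the third iteration worse? Would a different explanation change your advice?

**Reply:** The cause is unsettled. It might bring in remote relatives with different structures, or it might admit unrelated or badly aligned sequences. The advice rests on accuracy, so it holds either way. Submit the full job with two iterations and raw scores unless your original recipe wins beyond the noise.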